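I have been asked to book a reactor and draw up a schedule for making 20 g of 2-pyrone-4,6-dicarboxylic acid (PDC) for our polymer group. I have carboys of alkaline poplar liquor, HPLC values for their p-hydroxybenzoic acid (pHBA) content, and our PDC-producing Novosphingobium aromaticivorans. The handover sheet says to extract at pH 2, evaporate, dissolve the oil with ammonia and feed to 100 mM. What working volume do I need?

Every acid extracted from a biomass liquor takes up base, whether or not my HPLC method sees it. A pH 2 oil can therefore carry about four ammonium ions per pHBA after neutralization. The sheet's recipe could mean 400 mM ammonium, while conversion starts suffering around 100 mM. I could lose most of my yield, and extra aromatics would not compensate. I have to settle the workup before choosing a vessel.

1. I will bring the liquor to pH 5.5 and extract twice with equal volumes of ethyl acetate, which should leave stronger acids behind. I will check recovery on a sample first, since it may depend on prior heating at pH 2 (121 °C, one hour).
2. I will back-extract each 1.6 L of solvent with about twenty 200 mL portions of plain water, keeping at least 500 mL of ethyl acetate and assaying portions to decide when to stop.
3. I will rotary-evaporate the pooled water to about 75 mM pHBA and neutralize with ammonium hydroxide, because sodium inhibits more.
4. I will measure R, the molar ratio of ammonium to pHBA, and repurify or dilute if it is well above 1.
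5. I will estimate final ammonium as (R + 0.6) × pHBA, replacing the tentative 0.6 for pH control with my own measurement. R = 1.1 permits about 60 mM pHBA, whereas R = 4 permits only about 20 mM.
6. I will dilute into medium to about 45 mM pHBA and 50 mM glucose, feeding in steps that keep reactor pHBA below 20 mM.

Twenty grams is about 109 mmol of PDC. Assuming 90% conversion, I need 2.7 L of that feed, plus room for the starting culture and purification losses.

Support for this workup is thin, organic inhibitors may also matter, and biomass feeds above about 50 mM are unproven. Before booking, I will check a small culture for near-stoichiometric PDC without accumulating pHBA or protocatechuate.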